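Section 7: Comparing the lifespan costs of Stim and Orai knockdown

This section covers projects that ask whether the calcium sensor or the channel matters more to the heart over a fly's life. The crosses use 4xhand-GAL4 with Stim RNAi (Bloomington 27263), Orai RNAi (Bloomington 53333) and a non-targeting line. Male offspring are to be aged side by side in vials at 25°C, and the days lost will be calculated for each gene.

The customary assay ages intact males and assigns every lost day to the heart. This overestimates the cardiac cost, because both knockdowns also blister or tear the wings of many flies, and carrying those wings causes much of the early dying.

1. Cross all three RNAi lines to tinC-GAL4 as well. It spares the wings and provides the second test that a cardiac claim requires.
2. Remove the wings from all males, including controls, on the day of eclosion. This step matters most, because it takes away the wing-dependent deaths while keeping handling equal.
3. House 20–30 males per group, at most ten per vial, so that crowding is comparable.
4. Record deaths and supply fresh food every three days. Complete three independent curves to capture variation between runs.
5. Subtract each knockdown's lifespan from that of the clipped control with the same driver, so that only the RNAi differs. Expect about 12 days with 4xhand-GAL4, less than half the intact deficit.
6. Compare the genes using these clipped values, and describe a deficit as cardiac only when tinC-GAL4 supports it.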